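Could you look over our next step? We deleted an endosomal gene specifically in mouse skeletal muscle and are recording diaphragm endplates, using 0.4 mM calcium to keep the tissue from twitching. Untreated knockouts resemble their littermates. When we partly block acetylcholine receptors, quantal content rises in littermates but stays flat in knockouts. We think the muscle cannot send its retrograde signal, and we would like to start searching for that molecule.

Before searching, find out whether the defect survives at physiological calcium. At fly junctions, a muscle-only manipulation can spare baseline release and abolish compensation in low calcium, yet permit it in higher calcium. That evidence comes from one pathway and may not carry over to mice, so check directly.

1. Record both genotypes, with and without blocker, at about 1.5 mM calcium or your usual physiological level. Keep magnesium unchanged, prevent contraction the same way in all groups, and use two-electrode voltage clamp, since large potentials sum nonlinearly.

2. Divide mean evoked current by mean miniature current, then compare blocked with unblocked endplates within each genotype. Recheck baseline release too.

3. If compensation returns, apply blocker at 0.4 mM, raise calcium with blocker still present, and record at once. A delay could allow fresh induction.

Full compensation after that switch argues that the signal was sent and that its expression has become sensitive to calcium. If only littermates compensate at either concentration, the gene is required at both, although the failing stage remains open.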